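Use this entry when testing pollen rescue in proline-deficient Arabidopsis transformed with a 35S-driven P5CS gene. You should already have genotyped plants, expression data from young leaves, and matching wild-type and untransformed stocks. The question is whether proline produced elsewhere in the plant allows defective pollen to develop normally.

1. Keep lines whose expression drops at flowering, because apparent silencing may affect them all. Left unstressed, they cannot test rescue.
2. Give 100 mM NaCl twice weekly from flowering onset until you finish. This can recover floral proline without visibly worsening pollen.
3. Grow every genotype with and without salt to reveal its own effects. Use less if wild-type pollen deteriorates.
4. Assay inflorescences, because evidence for this treatment is sparse. Trust a negative only when proline in salted transgenics nears unstressed wild type and clearly exceeds salted mutants.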